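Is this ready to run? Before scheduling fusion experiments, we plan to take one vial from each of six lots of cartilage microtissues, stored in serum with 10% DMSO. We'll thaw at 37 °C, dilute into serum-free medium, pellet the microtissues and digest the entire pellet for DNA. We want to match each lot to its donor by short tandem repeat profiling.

You are merging the outside and inside of each microtissue into one measurement. That can mislead whenever a small compartment changes and a larger one doesn't, because the result mostly reports the larger.

Your thaw may well create such a difference. Going straight into serum-free medium can kill surface cells, presumably through the sudden loss of protein osmotic pressure. In fusion work, a respectable overall viability then conceals the damage that produces persistent, weakly staining joints.

For pooling to distort your answer, however, the compartments must differ in the property being measured. A freshly killed surface cell has the same donor profile as a living central one, and nothing from these vials will be fused. Go ahead with the single dilution, extract the DNA as usual, and compare each profile with its donor's reference.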